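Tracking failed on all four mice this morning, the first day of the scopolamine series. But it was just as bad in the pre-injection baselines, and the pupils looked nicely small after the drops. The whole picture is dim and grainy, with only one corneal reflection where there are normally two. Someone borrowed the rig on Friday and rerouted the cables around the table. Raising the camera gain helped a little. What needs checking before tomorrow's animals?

One of your two infrared illuminators is almost certainly off or blocked, probably after Friday's recabling. That explains both the missing reflection and the dim picture, and the bad baselines rule out scopolamine as today's cause.

Cover each LED in turn while watching the image. The one that makes no difference is the culprit. Check its plug, supply, aim and light path, then swap leads with the working one, power off, to distinguish a bad cable from a dead LED. Turn the table through its full range to check for tugging or flicker.

Once both reflections are back, return the gain to its old setting, since it amplifies noise too. Check focus and recalibrate in case anything was bumped, then run an uninjected mouse today. If the LED has died, replace it with one of the same wavelength and drive current.

There is a separate risk for tomorrow. Scopolamine blocks the receptors through which pilocarpine and similar drops act, so pupils may dilate after injection even with perfect lighting. Look at any post-injection images from today, or pilot one mouse through the full recording period. If pilocarpine alone does not hold the pupil, try adding brimonidine 0.2%/timolol 0.5% drops (Combigan) to weaken the iris dilator. Pilot the dose, watching for sedation, then give both drops in every session, including baselines and controls. If the lids still clip the pupil, fit only its visible edges, and save the video so that you can retrack it.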